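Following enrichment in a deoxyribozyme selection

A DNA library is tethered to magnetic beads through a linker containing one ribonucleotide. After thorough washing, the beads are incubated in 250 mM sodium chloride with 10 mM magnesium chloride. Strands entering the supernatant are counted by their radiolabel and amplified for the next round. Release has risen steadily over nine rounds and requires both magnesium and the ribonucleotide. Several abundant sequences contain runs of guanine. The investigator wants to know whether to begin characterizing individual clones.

Guanine runs and a growing, metal-dependent signal deserve suspicion when the product is chosen by its position in a urea gel. Salt carried into the loading buffer can fold intact strands so compactly that they migrate with the shorter product and are collected along with it.

Here, however, strands are selected and measured by their release from beads. Electrophoretic mobility plays no part, so running fast earns a sequence nothing. The requirement for the ribonucleotide also supports cutting at the intended linkage. Guanine runs occur in real catalysts and give no reason to discard these candidates. The selection needs no extra desalting or heating step.

The investigator should proceed with ordinary characterization. Group the sequences into families, prepare a representative of each, and tether it as before. Sample the supernatant over time alongside a magnesium-free control, and divide released counts by total counts. After subtracting background, fit the fraction released to F(t) = A(1 − exp(−kt)), where A is the plateau and k is the observed rate constant. Carry forward the clones that combine fast release with a high plateau.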